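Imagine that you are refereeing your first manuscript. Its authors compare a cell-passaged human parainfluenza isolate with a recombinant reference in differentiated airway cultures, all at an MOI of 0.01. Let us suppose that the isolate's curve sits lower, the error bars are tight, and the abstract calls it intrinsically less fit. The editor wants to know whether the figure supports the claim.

Those error bars tell you nothing about other doses. With influenza in human nasal cultures, a passaged isolate's disadvantage against a rescued virus at 0.01 and 0.1 can vanish at 0.001, most plausibly because the disadvantage comes from something in its stock. Whether parainfluenza follows suit is for these authors to check. Request all three doses in triplicate, with conclusions built on the lowest. For any gap limited to higher doses, request an independently prepared, sequence-matched stock, tested beside theirs at that dose and 0.001. Your recommendation to the editor is revision.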